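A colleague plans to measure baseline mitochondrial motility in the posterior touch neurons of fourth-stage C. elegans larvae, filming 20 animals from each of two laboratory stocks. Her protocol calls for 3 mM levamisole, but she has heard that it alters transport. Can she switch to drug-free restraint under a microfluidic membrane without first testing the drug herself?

Yes. At that dose, in those neurons and at that stage, levamisole roughly doubles the share of mitochondria that move compared with drug-free membrane restraint, even in an identical device. It is also the likely cause of the slower anterograde travel on levamisole pads. Pressure could itself hold some movement back, so she should describe her baseline as that of restrained animals. For each worm, she should divide moving mitochondria by the total and report speeds separately. She should switch now, using one pressure, axonal region and movement threshold for both stocks.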